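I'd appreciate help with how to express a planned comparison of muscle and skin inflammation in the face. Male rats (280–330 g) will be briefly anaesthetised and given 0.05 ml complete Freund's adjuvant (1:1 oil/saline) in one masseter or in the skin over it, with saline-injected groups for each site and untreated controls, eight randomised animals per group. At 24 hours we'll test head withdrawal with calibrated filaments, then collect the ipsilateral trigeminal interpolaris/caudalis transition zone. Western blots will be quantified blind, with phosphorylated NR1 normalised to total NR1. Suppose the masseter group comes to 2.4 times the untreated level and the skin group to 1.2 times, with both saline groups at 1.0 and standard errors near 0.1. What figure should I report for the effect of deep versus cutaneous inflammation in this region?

The masseter lies directly under the skin you are injecting, so some inflammation could cross between the sites. However, the oily emulsion tends to stay as a local depot, and mixing would generally make the groups more alike. If skin injections substantially inflamed the muscle, that group should rise well above 1.2. Conversely, skin involvement is a poor explanation for the masseter result when injecting skin directly does so little. Spread is therefore unlikely to have created this contrast.

Report that the phosphorylated-to-total NR1 ratio in the transition zone at 24 hours was **about twice as high after masseter inflammation as after skin inflammation** (2.4/1.2 = 2.0, with a rough 95% confidence interval of 1.6 to 2.4). Both saline groups sit at 1.0, so correcting for the injection leaves this unchanged.

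Give the individual values of 2.4 and 1.2 times untreated alongside it, and test the site-by-treatment interaction. Avoid dividing the 140% increase by the 20% increase to claim a sevenfold effect, because that small denominator is barely distinguishable from zero.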